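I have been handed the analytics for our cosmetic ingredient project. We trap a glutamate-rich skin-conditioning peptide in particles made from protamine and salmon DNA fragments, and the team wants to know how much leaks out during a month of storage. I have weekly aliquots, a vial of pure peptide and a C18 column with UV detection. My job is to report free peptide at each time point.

My standards need to behave like my samples. An acidic peptide can partly stay in the HPLC and elute with the next injection, especially when protamine is scarce. Pure standards could therefore read low and make me overstate free peptide. Even 98% acetonitrile may not cure that.

I will pellet the particles first, because extra protamine could change binding. Then I will mix 190 µL of every supernatant and every standard with 10 µL of 1.5 mg/mL protamine, adding 75 µg/mL throughout. I need at least four standard levels in independent duplicates, plotted at their pre-spike concentrations so that the dilution cancels. The mixtures must stay clear, and protamine must separate from my peptide.

How will I know it works? The evidence is qualitative and covers one peptide on one system, so I will inject my top standard with and without protamine, each followed by a protamine-only blank. The blank after the spiked standard should contain negligible peptide. If carry-over persists, or more protamine still raises the peak area, I will increase the spike.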